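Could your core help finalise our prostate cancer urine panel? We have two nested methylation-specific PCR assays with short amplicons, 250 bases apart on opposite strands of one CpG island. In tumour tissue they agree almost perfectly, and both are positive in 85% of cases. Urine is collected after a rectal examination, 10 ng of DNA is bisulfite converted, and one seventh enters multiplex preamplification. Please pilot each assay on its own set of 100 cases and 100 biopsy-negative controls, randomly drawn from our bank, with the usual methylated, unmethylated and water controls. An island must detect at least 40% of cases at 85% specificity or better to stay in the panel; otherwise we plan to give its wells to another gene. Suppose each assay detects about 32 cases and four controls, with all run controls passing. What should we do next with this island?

Thirty-two cases in a hundred falls short of your threshold, though with a margin of about nine points either way. Two assays giving that figure make bad luck less likely, and passing controls argue against failed chemistry. The tissue results also show that most of these cancers carry the methylation. So why would urine reveal so few?

Consider how many molecules reach the tube. Ten nanograms is about 3,000 haploid genomes, and one seventh is about 430. Bisulfite damage might leave a hundred or so amplifiable copies of each target, even with short amplicons. If tumour contributes half a percent of the DNA, which is plausible in urine, the average reaction receives less than one methylated template. Nesting cannot amplify a molecule that never arrived.

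That changes what the agreement in tissue means. There, templates are plentiful and both assays report the same methylation state. After conversion, however, the two strands are separate and no longer complementary, so each assay draws on its own small pool of molecules. In urine they could often detect different men. Because each assay is being piloted on different patients, your results would not reveal that overlap.

If the 85 methylated cases shed similar amounts, each assay would catch about 38% of them, and calling either positive would detect about 52 cases in a hundred. That is optimistic, because heavy shedders will be caught twice and some men will shed nothing. Still, the second assay only needs to add eight cases to reach 40. Even if the false positives never overlapped, you would expect about eight in a hundred controls, leaving 92% specificity.

I would keep the island's wells for now and run both assays on the same 100 cases and 100 controls, fixing beforehand that either positive counts as a positive island. I think the pair is more likely than not to pass, though uneven shedding could defeat it. Give the wells away only if that combined result falls short.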